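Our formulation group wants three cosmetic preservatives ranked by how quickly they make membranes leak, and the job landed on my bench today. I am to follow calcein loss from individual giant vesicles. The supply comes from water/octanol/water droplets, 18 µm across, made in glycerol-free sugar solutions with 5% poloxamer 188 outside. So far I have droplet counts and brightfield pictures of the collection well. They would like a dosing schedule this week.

A leakage ranking needs vesicles that hold dye before I dose them, and droplet counts cannot establish that. When glycerol is absent, this much poloxamer can burst droplets during dewetting, the separation of octanol from the bilayer. For unexplained reasons, it ruins preparations in some labs and works routinely in others.

1. I will image a small, undosed batch with a fluorescent membrane marker. If filled vesicles are plentiful, the recipe stays. Scarce vesicles, free oil and bright surroundings indicate bursting.

2. If they burst, my key change is to 0.1% w/v poloxamer (1 mg/mL) in the outer 0.5 M glucose, with 0.02% in the inner 0.5 M sucrose. This is a working level from one setup, as are the settings below, so I must verify them here.

3. To avoid stalled separation, I will use 25 mg/mL of 2:1 DOPG:DOPC. Less charge demands more lipid, roughly 35 mg/mL at one-third DOPG against 15 mg/mL at two-thirds.

4. Diameter divided by channel height should be about 1.2, so I need a 15 µm channel.

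5. Mean speed is total flow divided by cross-section, and I want about 1 mm/s. At 400 µm wide, that allows around 22 µL/h. A 30 mm length provides 30 seconds for separation.

6. If caps persist, I will raise lipid or charge before spinning at 2,000 × g for a minute. Spinning broadens the sizes, and hard spins fragment vesicles.

7. I will stay salt-free if possible, because 100 mM salt can stall these lipids despite centrifugation. If a required buffer does that, I will try POPC with 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and spin.

8. Calcein release through α-hemolysin pores, compared with an untreated sample, will confirm single bilayers.

Then I can schedule dosing, using one vesicle recipe for all three preservatives.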